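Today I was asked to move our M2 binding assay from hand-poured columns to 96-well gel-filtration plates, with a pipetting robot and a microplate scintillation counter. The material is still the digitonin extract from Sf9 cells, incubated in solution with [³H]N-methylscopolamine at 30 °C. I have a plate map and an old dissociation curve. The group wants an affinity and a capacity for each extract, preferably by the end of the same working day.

Most people would program a wait of five dissociation half-lives, perhaps 3 hours, and shorten it if the counts began to sag. That would push me further from equilibrium. With this receptor preparation, binding tops out around 20 minutes and then subsides, holding steady from 9 to 21 hours. Sites seem to drift into a lower-affinity state, and a single-exponential off-rate gives no warning. Changing the separation hardware does nothing to that process, so I will budget for a 15-hour overnight run and qualify it as follows.

1. I will fill sealed plates with 1.5, 10, and 70 nM radioligand, bracketing the expected Kd of about 10 nM, and pair each condition with atropine blanks.

2. I will have the robot separate samples every 10 minutes for an hour, then at 3, 6, 9, 15, and 21 hours. An early leveling will not end the run.

3. I will fit specific binding to B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), where A is the slow amplitude and the rate constants describe the fall and rise. The plateau P must float, since fixing it at zero assumes that all binding eventually disappears.

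4. I will calculate (A/P)·exp(−k_slow·t) at 3 hours to show the group the approximate fractional excess in a same-day reading.

5. I will examine the tail, which matters most. If it flattens above background, redistribution is the better explanation. If it keeps sliding, I should suspect inactivation.

6. I will accept 15 hours only if it lies on the flat portion at all three concentrations, and those values match a separate saturation plate incubated equally long.

7. If I still wonder whether an unstable fraction simply died, I will add saturating radioligand late. Sites that have only weakened should fill again, while dead ones cannot.

Any future plates containing an allosteric modulator will need fresh timing checks, because a modulator can conceal the peak while delaying equilibrium.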